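Does a buffer that suits one protein suit the next? In plant cell wall staining, CCRC antibodies work in concentrated salt, whereas LM and JIM antibodies can label faintly, probably because salt loosens their grip. Their target then seems scarce. A plentiful background ingredient can distort one result while leaving its neighbour looking normal.

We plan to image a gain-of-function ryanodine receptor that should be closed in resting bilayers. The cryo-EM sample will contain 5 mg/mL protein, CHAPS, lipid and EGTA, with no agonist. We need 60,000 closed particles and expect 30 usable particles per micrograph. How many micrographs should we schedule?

The tempting answer, 2,000, assumes that the medium is neutral. Yet CHAPS surrounds every channel as salt surrounds every antibody, and the mutant may be the susceptible member of its family. In this receptor the bias runs towards opening, probably because of the detergent, so that schedule could leave us badly short.

A sensitized mutant can be mostly open under these conditions even when wild type stays closed. Before booking, compare both in bilayers with 2 mM ATP at 40 nM free calcium, where much greater mutant activity warns of an open majority. Then classify a pilot beside identically prepared wild type, and divide 60,000 by the closed particles per micrograph. If one fifth are closed, schedule at least 10,000 micrographs. If no usable closed class appears, pilot calcium-free calmodulin with both proteins first.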